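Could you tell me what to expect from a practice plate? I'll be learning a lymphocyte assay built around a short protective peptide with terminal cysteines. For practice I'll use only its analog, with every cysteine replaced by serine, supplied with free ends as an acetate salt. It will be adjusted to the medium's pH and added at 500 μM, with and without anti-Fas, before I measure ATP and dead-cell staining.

Concentrated peptide can acidify a culture, but your pH adjustment removes that concern. The free ends made me pause, since a small chemical difference hidden behind a familiar name can overturn an expected result. The parent peptide is such a case: it can protect when acetylated and amidated, yet badly damage lymphocytes when uncapped.

Whatever its mechanism, that damage depends on cysteine as well as free ends. Your analog has no cysteine, and the uncapped serine version is harmless in this system. It also lacks the thiols needed for redox protection. Expect analog-only wells to resemble untreated cells, and analog plus anti-Fas to look much like anti-Fas alone. Go ahead with the analog as supplied.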